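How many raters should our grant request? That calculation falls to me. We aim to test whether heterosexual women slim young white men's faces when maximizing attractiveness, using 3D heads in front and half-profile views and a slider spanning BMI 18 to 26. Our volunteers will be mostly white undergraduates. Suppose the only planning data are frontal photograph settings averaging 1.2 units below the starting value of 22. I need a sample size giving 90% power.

The expected shift dominates this calculation, since the required number grows with its inverse square. And 1.2 comes from the wrong format. Women set two-view 3D faces like these about 1.4 units heavier than photographs. My first stab is therefore 20.8 + 1.4 = 22.2, and I'd bet our heads show next to no slimming. I could be budgeting to detect something that isn't there.

I need a pilot in which the same women adjust the same men in both formats, in shuffled blocks. Averaging their paired differences gives our offset, and the 3D block gives the mean and spread I should plan from. I also have a nagging suspicion that women might just care less about weight in rendered heads. I'll include a second range with a different center and watch whether the settings follow it.

For 90% power at a two-sided 5% level, n is roughly 10.5 × (SD/shift)², where SD is the standard deviation of raters' 3D means and shift is the smallest change worth detecting. I'll request the pilot first and size the main experiment from its 3D data.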